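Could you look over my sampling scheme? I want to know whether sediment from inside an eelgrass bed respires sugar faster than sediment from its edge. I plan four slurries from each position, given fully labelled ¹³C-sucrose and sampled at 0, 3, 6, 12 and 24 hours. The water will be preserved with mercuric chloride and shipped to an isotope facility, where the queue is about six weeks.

Normally one reads each poisoned vial as a snapshot of its sampling time, which credits the sediment with any ¹³CO₂ made in the queue. In experiments like yours, nominally well-poisoned samples do sometimes show signs of continuing metabolism.

I would split every sample, starting at hour zero. Take 5 ml and put 2 ml straight into a −20 °C freezer. Seal 3 ml in a gas-tight, nitrogen-filled vial with 50 µl of saturated mercuric chloride, checking that the dose goes in and mixes.

Have the frozen sucrose quantified by gas chromatography–mass spectrometry. Each mole lost can supply at most twelve moles of ¹³C. Drop and report vials whose inorganic ¹³C above background overshoots that limit beyond measurement error. Smaller failures can pass, since some carbon becomes biomass or other products. This is working practice, with no side-by-side test against poison alone.

Also add label to already poisoned slurry water, and have replicates read fresh and at six weeks, storing labelled poisoned sterile and unpoisoned controls alongside. If any stored poisoned replicate clearly tops the fresh and sterile ones, check dosing and mixing, arrange a shorter wait and retest.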